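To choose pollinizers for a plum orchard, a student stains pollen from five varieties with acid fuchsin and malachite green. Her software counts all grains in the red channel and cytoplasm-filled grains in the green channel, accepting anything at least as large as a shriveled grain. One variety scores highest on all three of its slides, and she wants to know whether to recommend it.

Viable pollen can carry small fuchsin-stained blobs, probably extruded cytoplasm, which register in green but not red.

**Why might her winner be misleading?** If that variety produces blobs, they increase its viable count on every slide while its total stays unchanged.

**What should she change?** She should keep the red minimum area below the smallest aborted grains and lift the green minimum to just below the smallest viable grain of any variety.

**Does this matter in plum?** That needs validation. She should inspect the excluded objects and hand-count each variety.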